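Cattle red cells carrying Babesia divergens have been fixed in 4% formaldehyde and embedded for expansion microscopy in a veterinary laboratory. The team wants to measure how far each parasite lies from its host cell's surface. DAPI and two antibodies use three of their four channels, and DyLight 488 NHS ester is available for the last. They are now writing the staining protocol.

Put 3% bovine serum albumin (BSA) in the dye solution for one gel piece, and stain a matching piece with dye in plain PBS.

The reasoning starts from the measurement. A distance needs two edges, and an edge is visible only where fluorescence differs from its surroundings. NHS esters label amines, which suggests keeping a competing protein out. Yet labelling in plain PBS mostly reveals where protein is concentrated, and that need not be at an edge. In expanded Plasmodium falciparum, including BSA shifts the pattern to host, parasite and nuclear membranes. Blocking beforehand does not produce this shift. Since the team needs edges, BSA is the better candidate.

Use 10 µg/mL dye for both pieces, rocking for 2.5 hours at room temperature in darkness. Give three 10-minute PBS-Tween washes, expand in water and compare single slices for distinct host and parasite contours.

That comparison is essential because the effect needs separate validation in Babesia. Its mechanism is unknown, so the contours are no proof of lipid labelling. If both are clear, trace them manually and divide their separation by the linear expansion factor.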